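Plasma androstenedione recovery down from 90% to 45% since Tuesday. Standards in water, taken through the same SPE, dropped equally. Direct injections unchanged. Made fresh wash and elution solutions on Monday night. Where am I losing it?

You are most likely losing it in the wash or leaving it on the cartridge because one of Monday's solutions is wrong. The water standards rule out the plasma, and the direct injections clear the instrument.

1. The wash may be too strong, through swapped proportions or acetonitrile used in place of methanol. Androstenedione will then appear in the wash.
2. The eluent may be too weak, through extra water or the wrong solvent. A second, stronger elution will recover the missing material. A small pH error is unlikely to matter for this neutral steroid.
3. Less likely, retention has failed because of a new cartridge lot or poor conditioning. You will find it in the load effluent.

Remake both solutions from freshly opened solvents, measuring each component separately, and keep Monday's bottles. Run water standards in duplicate with the old and new sets, collecting the load, wash, eluate and a second elution with pure methanol. Bring all fractions into the same injection solvent and compare absolute areas, since internal standard ratios can hide the loss.

If fresh solutions don't restore recovery, try another cartridge lot. If the missing half is in none of the fractions, spike some eluent and take it through any drying and reconstitution steps. Once it's fixed, review the batches since Tuesday, especially low samples.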